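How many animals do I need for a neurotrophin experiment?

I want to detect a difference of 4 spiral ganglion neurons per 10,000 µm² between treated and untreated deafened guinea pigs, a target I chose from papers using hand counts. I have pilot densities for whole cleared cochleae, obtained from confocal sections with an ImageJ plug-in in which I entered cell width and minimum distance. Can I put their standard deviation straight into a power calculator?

You could end up requesting about two and a half times the animals you need. Your plug-in sounds like ITCN, which comes in two versions. The ImageJ website's copy reportedly lacks a threshold field and runs at 0.0, inflating counts roughly 1.6-fold. That scaling also inflates your standard deviation, while your target stays on the manual scale. Sample size depends on the square of their ratio.

Open the dialog first. If it has no threshold field, rerun the pilot with the UC Santa Barbara version at 0.1. Failing that, multiply the densities, and hence their standard deviation, by 0.63. Leave anything already counted at 0.1 alone.

That multiplier is thinly supported and only approximates a mean, so a rescaled standard deviation is provisional. Have someone count matching areas from every turn blind, and prefer your own ratio of manual to automated totals.

Then use animals per group ≈ 16 × (SD / 4)² for 80% power at a two-sided 5% level, confirming small answers with your calculator.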